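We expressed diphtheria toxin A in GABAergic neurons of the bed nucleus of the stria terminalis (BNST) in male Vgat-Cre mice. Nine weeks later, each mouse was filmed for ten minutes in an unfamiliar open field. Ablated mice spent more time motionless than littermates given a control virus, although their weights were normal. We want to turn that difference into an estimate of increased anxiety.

Start with what produces a motionless second. The BNST inhibits excitatory neurons in the posterior basolateral amygdala. Its ablation can make mice epileptic within one to two months, probably through disinhibition, and unfamiliar surroundings appear to provoke attacks. A tracker therefore sums three states:

Total immobility = ictal immobility + postictal immobility + remaining immobility.

Position data cannot separate these terms, so record synchronized video and EEG during the test itself. Include both groups, several preceding home-cage days and the transfer. Set detection thresholds against baseline and control traces, then look for spikes and for high-amplitude discharges followed by flattening. Mark each seizure from onset until the EEG recovers.

Let T be session length, I total immobility, S marked time and J immobility within marked time. Then:

Raw immobile fraction = I / T.

Fraction outside seizures and recovery = (I − J) / (T − S).

Report both alongside seizure incidence. How much seizures inflate anxiety scores is unknown, so no standard correction can replace recording. Even the second fraction may reflect chronic epilepsy or deep seizures that skull electrodes miss.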